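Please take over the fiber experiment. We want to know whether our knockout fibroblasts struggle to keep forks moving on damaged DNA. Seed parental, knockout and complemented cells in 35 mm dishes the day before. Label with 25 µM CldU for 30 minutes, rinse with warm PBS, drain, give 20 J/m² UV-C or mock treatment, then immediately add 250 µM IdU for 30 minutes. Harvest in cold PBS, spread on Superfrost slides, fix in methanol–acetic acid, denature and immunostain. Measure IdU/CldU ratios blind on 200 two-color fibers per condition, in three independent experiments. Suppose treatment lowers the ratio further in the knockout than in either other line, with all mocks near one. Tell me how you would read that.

The ratio compares how much labeled track a fork lays down after irradiation with how much it laid down beforehand. If the missing protein were irrelevant, UV should lower that ratio about equally in all three lines, so the question is what else could selectively lower it in the knockout.

Unequal labeling or staining is an unlikely cause, because the mocks are near one and IdU is in tenfold excess. Draining before irradiation limits shielding by the medium. CldU can sensitize DNA to UV, but all lines receive the same label, and loss of the first track would tend to raise the ratio. Scoring two-color fibers also excludes origins that fired only after treatment, so differences in new origin firing should not directly produce the effect.

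Baseline speed is a subtler possibility. Faster forks meet more lesions in 30 minutes and could show a larger proportional drop, even with mock ratios near one. The CldU lengths collected to calculate the ratios would already reveal such a difference, however, and nothing stated suggests one. Slower lesion removal could contribute, although most cyclobutane dimers remain in any of these lines over so short a pulse. A clonal peculiarity is unlikely given the rescue by complementation.

Some events are invisible to this measurement. Forks that stop before incorporating detectable IdU are excluded, and forks that reprime beyond lesions leave gaps too small to resolve. Both could conceal a defect, but neither readily creates the one supposed here. Degradation of newly made IdU track could shorten it, which would still represent reduced net progress.

The experiment should go ahead as planned. The result would support, with fairly high confidence, the reading that losing this gene impairs net fork progression after UV damage. It would leave open whether the cause is slower synthesis, longer pausing, fork reversal or degradation, and whether the protein acts directly at forks.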